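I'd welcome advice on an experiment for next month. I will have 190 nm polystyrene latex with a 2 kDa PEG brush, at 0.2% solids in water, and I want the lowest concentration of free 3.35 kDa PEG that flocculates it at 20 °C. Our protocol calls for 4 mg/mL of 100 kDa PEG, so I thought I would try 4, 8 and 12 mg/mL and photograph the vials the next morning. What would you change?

Raise the doses a long way, because all three vials could stay dispersed. Free PEG of 2–8 kDa appears to need perhaps 40–50 times as much mass as 100 kDa PEG on this kind of latex. The onset for your particular length isn't established, so cover lower doses as well.

Make a 300 mg/mL stock and dilute portions to 30, 80 and 160 mg/mL. Mix each of these, and the undiluted stock, 1:1 with latex at 0.4% solids. That gives 15, 40, 80 and 150 mg/mL. Add a polymer-free vial and positive controls with 100 kDa PEG at 1, 3 and 6 mg/mL.

Keep everything at 20 °C. Use the microscope as well as your photographs, since clusters can appear at doses that leave no sediment, and allow up to two weeks. Dilute any flocs below onset to check that they redisperse.

If only the long chains work, first try up to about 300 mg/mL from a stronger stock. Otherwise, with the blank still dispersed, refine around the lowest dose that clusters.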